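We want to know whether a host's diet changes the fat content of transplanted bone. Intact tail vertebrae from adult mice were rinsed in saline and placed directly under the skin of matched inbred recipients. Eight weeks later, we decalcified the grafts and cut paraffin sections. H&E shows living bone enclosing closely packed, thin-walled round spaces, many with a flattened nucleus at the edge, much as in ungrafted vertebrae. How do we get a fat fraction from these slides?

Begin with how a round space gets onto a slide. An adipocyte consists mostly of one lipid droplet, which processing solvents remove, leaving a thin rim and a displaced nucleus. When cells are implanted in Matrigel, leftover gel can produce a similar hole. After vessels and tears are excluded, the relationship is:

Round clear area = adipocyte area + residual gel area.

H&E cannot reliably separate those terms, which is why gel-based grafts need perilipin and lipid staining. These vertebrae, however, went straight from saline into the host. The gel term is zero. Their cavities are also existing marrow compartments, which are normally fatty in the adult tail. Ordinary H&E morphometry is appropriate, and it proceeds as follows.

1. Code the slides to conceal diet. Select evenly spaced sections through each graft from a random start, since fat varies along a bone.
2. Outline the cavity inside the cortex and exclude trabecular bone. This defines the reference space.
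3. Identify adipocytes by their smooth, round or oval outlines and thin rims. Leave out jagged tears and endothelial-lined channels. Do not demand a nucleus in every profile, because the section often misses it.
4. Place a regular point grid at random over the images. Count all points in the reference space, including fat, as M, and those on adipocytes as F.
5. Sum the counts across sections. A random point hits fat with a probability equal to its share of the area, and properly sampled area fractions estimate volume fractions. Thus, fat percentage = 100 × total F / total M.
6. Calculate one value per recipient, averaging grafts where necessary, because diet was assigned to the animal.
7. Compare the diet groups and report the difference with a confidence interval.

The result can be reported as marrow adipocyte volume fraction without additional identity stains.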